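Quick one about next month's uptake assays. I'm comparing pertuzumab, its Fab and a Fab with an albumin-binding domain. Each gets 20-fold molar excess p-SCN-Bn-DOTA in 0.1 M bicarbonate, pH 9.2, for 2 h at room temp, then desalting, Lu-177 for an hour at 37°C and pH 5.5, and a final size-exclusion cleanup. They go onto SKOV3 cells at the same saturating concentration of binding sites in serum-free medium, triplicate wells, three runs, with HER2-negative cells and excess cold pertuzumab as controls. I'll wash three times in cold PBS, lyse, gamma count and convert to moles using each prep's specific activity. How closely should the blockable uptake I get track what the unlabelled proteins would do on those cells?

The main way labelling could mislead you is by putting DOTA on lysines near the binding site, which could hurt a monovalent Fab more than the IgG. But isothiocyanate coupling is fairly inefficient, so a 20-fold excess for two hours should attach roughly one to a few chelators per molecule, spread over dozens of lysines. Most binding sites will be untouched. You're also working at saturation, where a modest loss of affinity or a small inactive fraction barely changes receptor occupancy. It would take severe damage to shift the plateau, and neither the brief spell at pH 9.2 nor labelling at 37°C is likely to cause that.

The rest of the design supports the comparison. Size exclusion removes free lutetium, each prep's own specific activity corrects for differences in labelling, and the cold block identifies HER2-specific signal. Serum-free medium keeps albumin from loading the albumin-binding construct, and cold washes limit dissociation.

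When you compare moles, remember that one IgG can occupy two receptors, so it may read as low as about half the Fab value at equal occupancy. That is real behaviour which the unlabelled antibody shares. Your lysate counts will represent surface-bound protein plus whatever has been internalised during the incubation.

I'd expect the blockable uptake to track the unlabelled proteins closely, in both ranking and approximate amount, so go ahead as planned.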